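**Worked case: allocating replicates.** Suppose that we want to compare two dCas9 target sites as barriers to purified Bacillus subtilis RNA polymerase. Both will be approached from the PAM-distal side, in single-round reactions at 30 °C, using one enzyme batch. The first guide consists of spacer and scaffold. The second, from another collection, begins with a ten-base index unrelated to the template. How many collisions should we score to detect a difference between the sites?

Variation between polymerase preparations is the obvious concern, but a single batch serves both arms.

The arms differ, however, in whether a strand dangles from the leading edge of the obstacle. Where an enzyme advances by peeling one strand from another, such an overhang probably helps the peeling start.

The index is that overhang. With E. coli polymerase, an unpaired 5′ guide extension increases PAM-distal read-through, while an extension that pairs with the displaced DNA strand bridges the bubble and reduces it. For the Bacillus enzyme this is only a suspicion. If it holds, the second site will look leakier than it is, and more replicates will only make that error more convincing.

Remake the second guide without its index before sizing the comparison. In a pilot, test that site with both versions under identical chase conditions; higher read-through with the index would support the suspicion. Then size the main experiment from the two unextended guides. For 80% power at two-sided 5% significance, allow about 100 collisions per guide to distinguish 40% from 60%, or about 390 to distinguish 40% from 50%, spread across several chambers.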